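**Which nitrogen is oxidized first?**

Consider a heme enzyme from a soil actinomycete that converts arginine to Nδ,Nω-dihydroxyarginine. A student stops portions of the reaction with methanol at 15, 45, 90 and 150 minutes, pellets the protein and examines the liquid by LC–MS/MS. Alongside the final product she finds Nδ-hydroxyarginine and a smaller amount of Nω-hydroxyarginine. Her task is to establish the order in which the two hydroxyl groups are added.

Two isomers seem to imply two starting points. Yet the final product can lose a hydroxyl without any enzyme, so an apparent precursor may really be its descendant. Omitting enzyme tests nothing here, because no final product then forms.

The student should let the samples themselves age. She measures each protein-free supernatant promptly, stores it at room temperature and measures it again after hours, one day and seven days, using an internal standard and validated isomer-specific fragments. Any isomer that gains while the dihydroxy compound, D, fades can arise without catalysis.

To judge how much arises this way, she fits calibrated concentrations to D(t) = D₀exp(−kt) and finds f, the isomer formed per unit of D lost. Roughly f·k·∫D dt, integrated from the reaction's start to the first injection, is attributable to decay, although methanol may alter the rate. Much more than this points to an additional source.

Support for the breakdown explanation is so far limited and correlative. She should therefore confirm the order by offering each isomer as substrate and checking whether Nω lags behind D at shorter times.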